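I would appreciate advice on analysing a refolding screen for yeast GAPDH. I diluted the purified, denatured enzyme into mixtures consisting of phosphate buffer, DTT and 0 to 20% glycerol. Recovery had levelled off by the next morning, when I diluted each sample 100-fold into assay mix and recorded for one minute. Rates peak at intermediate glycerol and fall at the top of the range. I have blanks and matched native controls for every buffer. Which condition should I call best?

Choose the condition with the highest yield by initial rate. Early slopes undercount when a reversibly binding chaperone enters the assay and delays the assembly of nearly folded subunits, in which case you must record beyond the lag. Your mixtures contain no chaperone, and recovery had finished before sampling. Fit the initial linear region and calculate 100 × (sample slope − blank slope)/(native slope − blank slope), using each buffer's own controls. If it holds across replicates, read the drop at high glycerol as lower recovery of active enzyme.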